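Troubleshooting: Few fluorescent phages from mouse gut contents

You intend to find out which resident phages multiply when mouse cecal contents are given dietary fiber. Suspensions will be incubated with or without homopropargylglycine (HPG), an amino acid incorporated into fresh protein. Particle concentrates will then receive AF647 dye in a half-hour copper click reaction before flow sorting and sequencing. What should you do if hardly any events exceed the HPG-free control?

Run 30-minute and six-hour click reactions side by side before deciding that few phages were made. Divide both the HPG and HPG-free concentrates between the two times. Hold reagents, argon bubbling to remove oxygen, washes and sorter settings constant, and react in closed tubes in the dark at room temperature. Judge each tagged tube by its positive count and its separation from the control clicked for equally long.

The reason comes from Pacific coastal seawater. There, the short reaction can leave new viruses indistinguishable from noise, while six hours gives stronger signal, weaker background and DNA that can still be sequenced. That benefit is not established for gut material, but if it carries over, your present schedule would overlook phages that are multiplying.

When neither time gives separation, examine cellular HPG uptake, reagent age and dye removal. When the short reaction matches or beats the long one, stay with 30 minutes. When six hours wins, sequence a small sort, and switch once it returns viral reads.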